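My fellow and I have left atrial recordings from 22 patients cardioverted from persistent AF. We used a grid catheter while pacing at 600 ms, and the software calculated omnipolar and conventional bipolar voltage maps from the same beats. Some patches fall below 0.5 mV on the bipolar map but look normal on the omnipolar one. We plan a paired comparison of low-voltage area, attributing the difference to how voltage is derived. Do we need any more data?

Your existing recordings are enough. Extra mapping becomes necessary when zones recorded during fibrillation are judged against a slowly paced reference. Tissue can lose voltage at high rates and recover at low ones, so a map paced at 250 ms is then needed to interpret the missing zones. Your two maps come from the same beats. The tissue had the same rate and rhythm in both, and your planned interpretation holds.

Use one atrial surface per patient, with identical exclusions and interpolation settings. Calculate the percentage of that surface below 0.5 mV on each map, then subtract the omnipolar percentage from the bipolar one. Report the mean difference with its confidence interval, treating the patient as the unit of analysis. A paired t test is suitable if the differences are roughly normal.

The direction you describe makes sense, because a bipole records a smaller signal when the wavefront travels across its axis, while omnipolar voltage depends much less on orientation. You can check this by comparing perpendicular electrode pairs within the discordant patches.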